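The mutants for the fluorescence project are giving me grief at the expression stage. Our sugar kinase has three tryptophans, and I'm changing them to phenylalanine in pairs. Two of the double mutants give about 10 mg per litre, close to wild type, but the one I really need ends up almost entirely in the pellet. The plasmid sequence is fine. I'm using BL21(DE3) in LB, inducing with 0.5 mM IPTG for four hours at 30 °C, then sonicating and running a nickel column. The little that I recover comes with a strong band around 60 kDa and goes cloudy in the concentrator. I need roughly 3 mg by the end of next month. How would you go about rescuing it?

I'd try colder, slower expression first. This pair of substitutions has probably destabilised the fold, and the 60 kDa band is likely GroEL holding misfolded kinase. Grow to an OD600 of 0.6, cool to 16 to 18 °C, and induce overnight with 0.1 mM IPTG. Compare soluble fractions from 50 mL cultures before scaling up. Even 0.5 mg per litre gets you there with six litres.

Purify cold with 300 mM NaCl, 10% glycerol, 0.5 mM TCEP and the sugar substrate as a stabiliser. Wash the column with 5 mM ATP, 10 mM MgCl2 and 50 mM KCl to release GroEL, then gel filter. Concentrate as little as possible, since fluorescence needs only a few micromolar.

If it stays insoluble, I'd try these in order:

- Coexpress GroEL and GroES, since the cell's supply may be limiting.
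- Change the substitutions to tyrosine or whatever homologues use. Each mutation is tolerated in one of your good doubles, so changing either may suffice. Order the primers now.
- Add a cleavable SUMO or MBP fusion, removing MBP completely because it contains tryptophans.

Check activity before trusting any spectra. If nothing works within three weeks, make the single mutant lacking the tryptophan of interest and subtract its spectrum from wild type, which approximates that residue's signal if the contributions are additive.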